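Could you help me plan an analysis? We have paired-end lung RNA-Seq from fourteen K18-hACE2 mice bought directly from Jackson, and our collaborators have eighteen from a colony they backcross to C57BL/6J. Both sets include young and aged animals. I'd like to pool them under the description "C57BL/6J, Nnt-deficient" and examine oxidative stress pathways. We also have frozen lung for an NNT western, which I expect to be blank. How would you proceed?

Establish each mouse's Nnt genotype before using that description, including the fourteen you purchased. K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has intact Nnt. A whole Jackson-derived cohort can carry the intact allele, and a backcrossed colony can remain mixed. For now, either blot result is plausible.

1. Take exons 2 and 9 from a full-length Nnt transcript. The deletion spares the first and removes the second. Numbering varies, so verify that your exon 9 falls inside it.

2. Search each mouse's raw reads for exact 31-base matches to each exon with BBDuk, counting a pair once if either mate matches. Your gene count table cannot answer this, because the deleted allele is transcribed and the standard reference is itself C57BL/6J.

3. Call a carrier when both exons are clearly supported. Abundant exon 2 with no exon 9 indicates homozygous deletion. If both are scarce, mark the mouse unknown.

4. Check every zero. Multiply that mouse's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, then halve it to allow for a heterozygote. Accept the zero only if the answer is comfortably above five.

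5. Use some frozen lung for PCR that distinguishes both alleles. This resolves borderline calls and zygosity, and covers you if there are no carriers to supply a ratio.

6. Record genotype separately from source and breeding history. An intact allele excludes pure C57BL/6J without identifying the other strain, while the deletion does not establish purity.

7. Tabulate genotype against lab and age before pooling. Fit it as a covariate if it varies independently. If it simply follows lab, report the confounding, and do not attribute redox differences to Nnt.

Then make your blot predictions mouse by mouse. Carriers should show full-length NNT, and deletion homozygotes should not.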